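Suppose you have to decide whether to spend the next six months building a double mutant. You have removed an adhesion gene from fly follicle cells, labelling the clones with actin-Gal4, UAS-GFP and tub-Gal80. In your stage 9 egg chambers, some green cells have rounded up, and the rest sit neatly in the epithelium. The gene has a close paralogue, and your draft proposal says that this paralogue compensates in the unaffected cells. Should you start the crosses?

Your whole proposal depends on those unaffected cells being mutant. From stage 6, this system can turn cells green while they still carry Gal80, probably because Gal4 outstrips its repressor. If a third of your green cells are impostors, a defect present in every mutant shows up in only two thirds. There may be no compensation to explain.

So first score chambers younger than stage 6. Then, for stage 9, make clones marked by loss of ubiquitin-driven nuclear RFP, which needs no Gal4. Tease the ovarioles apart with needles, and pipette only after fixing, with 1000 µl tips. Why such care? Damaged cells can lose both fluorescence and antibody staining while looking healthy. Look for a twin spot beside each clone, and examine equally handled ovaries that cannot make clones.

The evidence for the leak is thin and unquantified, so look for it yourself in matched flies without FLP.

Now compare penetrance at stage 9 between the two markers. If the normal-looking mutants vanish, they were probably mislabelled. If they remain, your paralogue deserves testing.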